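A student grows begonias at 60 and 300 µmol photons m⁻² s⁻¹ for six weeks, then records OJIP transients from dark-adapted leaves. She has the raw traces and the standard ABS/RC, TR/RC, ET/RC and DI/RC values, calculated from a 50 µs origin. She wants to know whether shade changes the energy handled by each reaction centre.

**1. Why might comparing these values directly mislead her?**

They assume independent photosystem II units. In connected units, closed centres pass excitation to open neighbours, flattening the early rise and lowering the calculated fluxes. Growth light can change connectivity enough to shift a between-group ratio by roughly a quarter, creating or reversing a difference.

**2. What should she calculate?**

For each trace, she reads fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm), then finds the curvature C:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

She multiplies all four fluxes by that trace's 1 + C. She then compares connectivity, p = C/(C + VJ), and both sets of fluxes between groups.

**3. What if a difference disappears?**

She reports both versions and says that the difference depends on the connectivity model. That model remains debated, so she checks which version agrees with chlorophyll content and CO₂ gain per absorbed photon.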